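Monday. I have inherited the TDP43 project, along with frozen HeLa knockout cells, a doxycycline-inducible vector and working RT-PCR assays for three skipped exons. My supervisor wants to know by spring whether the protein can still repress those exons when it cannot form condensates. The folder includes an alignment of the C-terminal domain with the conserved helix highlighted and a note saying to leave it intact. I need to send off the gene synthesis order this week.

My instinct is to turn every aromatic outside the helix into serine, but that would also remove its two flanking tryptophans. They support skipping even though droplets form without them, so I could wrongly blame a splicing defect on lost condensation. I need the smallest change that suffices. I will order phenylalanine-to-serine substitutions alone in the disordered segments, which should block condensation and largely preserve splicing, and mutate the tryptophans separately. After verifying condensation behavior, I will compare skipping at matched expression. One dispersed, active mutant would outweigh a broader mutant's failure.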